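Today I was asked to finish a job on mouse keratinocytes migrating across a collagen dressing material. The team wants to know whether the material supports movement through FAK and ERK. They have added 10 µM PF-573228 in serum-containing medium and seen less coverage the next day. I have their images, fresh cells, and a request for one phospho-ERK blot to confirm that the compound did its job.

A quick blot could lead me to declare a working inhibitor useless. In Caco-2 cells, this compound can lift phospho-ERK well above control within an hour and hold it there a day later, all while lowering FAK phosphorylation and migration. Findings elsewhere are mixed, including decreases and no change. I can't borrow a direction for keratinocytes, so here is how I'll find it.

First, I'll reproduce the coverage assay's material, density, serum and exposure schedule. Signaling in starved cells on plastic might be quite different.

Second, I'll harvest at about one hour and at 24 hours, giving each harvest its own vehicle wells. This is the part I can't economize on. An early sample would miss a rebound, and a late one would miss any suppression that came before it. A small pilot will tell me how many independent preparations I need.

Third, I'll probe every sample for phosphorylated and total forms of both kinases. The team's question about whether the compound worked gets answered by FAK-pY397.

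Fourth, I'll work out phospho/total for each kinase and divide the treated value by the vehicle value from that harvest. My tests will be two-sided, because a result above one is a real possibility.

Fifth, if ERK switches direction, I'll fill in times such as 4, 8 and 16 hours and compare coverage gained in each interval. That will show whether the slowing coincides with suppression.

Sixth, if ERK overshoots, I'll titrate the compound and repeat with a chemically unrelated FAK inhibitor. A rise that persists would support an on-target effect, though it wouldn't prove a feedback mechanism.

For now, I can tell the team that the compound reduces coverage. Their images can't say which way ERK went.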